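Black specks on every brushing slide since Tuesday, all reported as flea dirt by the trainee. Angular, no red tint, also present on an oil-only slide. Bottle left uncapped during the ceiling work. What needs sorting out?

The specks are almost certainly ceiling dust that got into the oil. They appear without any animal material, and flea dirt is usually reddish brown at its thin edges and often curved or comma shaped. Discard the bottle and its dropper, wipe down the bench with a damp cloth, and open fresh oil away from the work area.

Before running more samples, make a blank with fresh oil and a slide and coverslip from unopened boxes, then a second with the old oil on equally clean glass. Specks only in the second confirm the bottle. If both are clear, suspect the exposed slides or coverslips and replace them. If both have specks, check for dust still settling and move to another room. Anything that stays put when you move the slide is on the optics. Wash the brushes and combs as well.

The reports also need correcting. Treat every flea dirt result since Tuesday as unverified, and go back further if the ceiling work began earlier. Some animals may really have had fleas, so don't simply change them to negative. Retest any retained dry brushings on wet white blotting paper left to dry for ten minutes, where flea faeces give a reddish brown halo and grit does not. Oiled material is unreliable for this, so resample where nothing dry remains. Tell the clinicians now, particularly where the result prompted treatment or ended the search for another cause of itching, and check any skin scrapings or ear preparations made with that oil.

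Show the trainee real flea dirt beside the contaminated blank, both under the microscope and on wet paper, and have someone check their positives for a week or two. From now on, keep half of each brushing dry for the wet paper test, and report flea dirt on either a halo or characteristic dark red particles, since each test can miss a trace. Use a small capped dropper bottle, and run a blank daily while the work continues. If the building is old enough to contain asbestos, check that the ceiling was cleared before anyone disturbs the dust.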